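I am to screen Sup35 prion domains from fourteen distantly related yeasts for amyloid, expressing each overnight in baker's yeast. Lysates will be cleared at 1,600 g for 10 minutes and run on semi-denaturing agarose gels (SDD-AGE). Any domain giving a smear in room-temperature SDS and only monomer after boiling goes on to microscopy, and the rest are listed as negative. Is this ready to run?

Pelleting the aggregates would be the obvious worry, but that spin is gentle enough. I am less happy that strangers must behave exactly like the familiar examples before anyone looks at them again. When some real cases lack a required trait, they are lost as a class, and those remaining make the requirement look sound. People tracking beads on rotary motors meet this when they keep only clear circles: many real rotors trace blobs, and the chosen set can be too slow.

My clear circle is the smear that collapses. Any amyloid behaving differently would be listed as negative, so I would report too few species and conclude that all their amyloids are alike.

Such exceptions exist. Amyloid of an unfamiliar prion domain can partly survive boiling in SDS, and some enters the gel only after boiling, probably because heat breaks up very large assemblies. This is known from one ortholog, so I can't say how many to expect.

I'll change the scoring before starting. Each lysate, in 1% SDS and 50 mM DTT, gets split for 7 minutes at room temperature or in boiling water. I'll run the pairs together, transfer the wells too, and confirm that a heat-sensitive amyloid control collapses. A polymer smear in either lane will count as evidence of amyloid and send that domain on to microscopy with thioflavin T.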